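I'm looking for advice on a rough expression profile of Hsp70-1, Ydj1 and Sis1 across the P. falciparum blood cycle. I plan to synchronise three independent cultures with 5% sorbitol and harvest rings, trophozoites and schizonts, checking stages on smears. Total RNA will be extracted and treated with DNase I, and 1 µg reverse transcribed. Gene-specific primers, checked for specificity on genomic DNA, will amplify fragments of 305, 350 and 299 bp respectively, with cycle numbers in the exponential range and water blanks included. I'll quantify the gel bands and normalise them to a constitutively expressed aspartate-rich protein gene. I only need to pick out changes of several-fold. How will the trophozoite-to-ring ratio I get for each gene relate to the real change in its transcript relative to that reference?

My first question is how many genomic templates could compete with the cDNA, since these primers amplify both and water blanks cannot tell them apart. As a rough estimate, 1 µg of RNA comes from a few million to a few tens of millions of parasites. Taking ten million genomes, 10% carry-over and 99% removal by DNase, I get about ten thousand copies of each gene. Even a few transcripts per parasite, reverse transcribed at 10% efficiency, give millions of cDNA copies, and chaperone messages should be more plentiful than that.

To flatten a several-fold change, DNA would have to rival the cDNA in the lower-expressing stage. I estimate it at around a percent or less, so that would take a largely failed digestion. A reaction without reverse transcriptase would cheaply confirm this, including for the reference.

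Next I wonder whether anything saturates. Cycle numbers are in the exponential range, so unsaturated gel images should preserve the differences. Fragment length and primer efficiency cancel when I compare the same amplicon between stages, and the reference corrects for RNA input.

I also consider stage purity. Sorbitol leaves a fairly broad age window, and trophozoites hold more RNA than rings, so a few stragglers could soften a large change. With smears confirming clean stages, I would not expect that to hide a several-fold one.

I therefore expect each trophozoite-to-ring ratio to approximate the real change relative to the reference, with the right direction and roughly the right size. Several-fold changes should be clear, while those below about twofold will be uncertain.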